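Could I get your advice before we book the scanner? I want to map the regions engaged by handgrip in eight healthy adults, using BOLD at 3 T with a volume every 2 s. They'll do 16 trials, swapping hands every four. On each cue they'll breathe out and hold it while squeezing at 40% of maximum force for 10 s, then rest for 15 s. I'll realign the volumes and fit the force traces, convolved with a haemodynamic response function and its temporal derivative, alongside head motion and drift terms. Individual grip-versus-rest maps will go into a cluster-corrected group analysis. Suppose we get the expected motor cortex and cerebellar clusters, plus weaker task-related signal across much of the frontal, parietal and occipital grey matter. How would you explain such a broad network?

I'm picturing what a cortical arteriole experiences during each trial. Breathing stops with little air in the lungs, carbon dioxide rises by roughly a few mmHg, and the vessel dilates whether or not nearby neurons are involved in gripping. That can shift BOLD by several tenths of a percent across grey matter, which is comparable to real activation.

Would the model remove it? The vascular response lags the neural one, but both repeat every 25 s, so they can correlate substantially, and the temporal derivative helps fit the delayed signal. Motion and drift terms won't capture it, and because everyone does the same thing, it can survive cluster correction.

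I also wonder about attention and visual cues, but those should recruit particular regions, which fits such diffuse signal less well.

I would therefore read the broad network as mostly a breath-hold vascular response, with real motor activation on top. Before booking, I'd change the task so that people breathe normally while gripping, and record end-tidal carbon dioxide and respiration. If the hold is essential, I'd add hold-only and grip-only trials, since a carbon dioxide regressor alone would be too entangled with grip. Contrasting left with right grips should cancel much of the shared vascular signal, although it also removes bilateral activation.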